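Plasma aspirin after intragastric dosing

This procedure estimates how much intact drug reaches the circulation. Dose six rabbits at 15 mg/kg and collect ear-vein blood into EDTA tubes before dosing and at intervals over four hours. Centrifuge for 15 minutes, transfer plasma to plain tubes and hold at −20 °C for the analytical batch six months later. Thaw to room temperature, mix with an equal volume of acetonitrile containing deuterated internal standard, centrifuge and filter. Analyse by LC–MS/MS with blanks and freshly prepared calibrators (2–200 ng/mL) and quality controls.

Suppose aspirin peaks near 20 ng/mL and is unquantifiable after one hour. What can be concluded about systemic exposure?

I need to separate aspirin hydrolysed in the rabbit from aspirin hydrolysed in the tube. Plasma esterases keep converting it to salicylate after collection, and EDTA does not adequately stop them. At room temperature the half-life is roughly tens of minutes to a few hours, and breakdown continues slowly at −20 °C. With no inhibitor, acidification or specified chilling, followed by six months of storage and a warm thaw, I expect most of it to disappear.

Would the controls tell me? Fresh calibrators and quality controls skip that history, and the deuterated standard arrives after the loss. First-pass hydrolysis and rapid clearance are real, so an early disappearance is plausible. Still, at 15 mg/kg I would roughly expect a peak of hundreds to thousands of ng/mL.

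I can conclude that some intact aspirin reached the circulation, but 20 ng/mL is probably a severe underestimate, and neither total exposure nor the one-hour cutoff is reliable. I would repeat with chilled fluoride tubes, immediate cold centrifugation, prompt acidification or extraction, storage at −80 °C and early analysis. I would also measure salicylate and carry controls spiked at collection through every step.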